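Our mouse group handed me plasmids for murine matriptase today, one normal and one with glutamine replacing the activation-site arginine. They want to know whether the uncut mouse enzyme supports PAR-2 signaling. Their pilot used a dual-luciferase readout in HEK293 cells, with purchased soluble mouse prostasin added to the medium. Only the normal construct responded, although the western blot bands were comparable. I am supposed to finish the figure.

What would a functional mutant have looked like in this pilot? It could have looked exactly like this. Zymogen-locked matriptase can ignore soluble prostasin yet give roughly wildtype signaling alongside coexpressed, anchored prostasin. Comparable bands and a good positive control do not rule that out.

So I need full-length mouse prostasin cDNA, and I must check that nobody removed its anchoring signal to make a secreted construct. Each well of a 24-well plate will receive 100 ng apiece of prostasin, matriptase, HAI-1 and PAR-2 plasmids, plus 50 ng of serum response element reporter and 20 ng of Renilla. The purchased enzyme stays in the freezer.

I will also substitute an inactive version or empty vector for each protease, checking residue numbers against the mouse proteins. Fold induction will be firefly/Renilla relative to matriptase-free wells with the same prostasin.

A mutant signal that requires both active sites would show that cleavage is unnecessary in this system. The soluble-versus-anchored evidence is narrow, so I will run a separate soluble arm later to check it with these constructs.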